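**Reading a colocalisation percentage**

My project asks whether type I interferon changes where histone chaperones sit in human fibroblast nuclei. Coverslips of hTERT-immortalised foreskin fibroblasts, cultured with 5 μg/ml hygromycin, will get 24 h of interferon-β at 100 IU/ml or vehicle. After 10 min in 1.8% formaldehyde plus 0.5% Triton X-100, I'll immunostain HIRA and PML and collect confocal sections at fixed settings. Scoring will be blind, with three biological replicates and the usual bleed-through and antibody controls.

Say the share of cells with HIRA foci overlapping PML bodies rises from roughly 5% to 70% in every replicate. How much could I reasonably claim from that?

Let's ask what differs between our coverslips besides HIRA's position. Interferon induces PML, so we expect more and brighter bodies, and chance overlap will not cancel exactly. But those bodies still occupy only a small fraction of the nucleus. To carry us from 5% to 70%, chance would need numerous HIRA spots and a very permissive scoring rule. Distinct HIRA foci centred on several PML bodies would be hard to explain that way, and rotating one channel within each nucleus would give us the chance level.

We also permeabilise while fixing, so some soluble HIRA may escape and make bound foci clearer. Both groups get the same treatment, however, and interferon would have to change extraction drastically to unmask existing foci in two-thirds of the cells. That is much less likely than recruitment. The hygromycin is shared by both groups too.

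We can reasonably claim that 24 hours of interferon-β causes HIRA to accumulate at PML bodies in most of these fibroblasts, raising the share of positive cells by about 65 percentage points. That figure counts cells, so it does not tell us what fraction of HIRA moves, and confocal overlap does not establish direct binding to PML or a change in histone deposition.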